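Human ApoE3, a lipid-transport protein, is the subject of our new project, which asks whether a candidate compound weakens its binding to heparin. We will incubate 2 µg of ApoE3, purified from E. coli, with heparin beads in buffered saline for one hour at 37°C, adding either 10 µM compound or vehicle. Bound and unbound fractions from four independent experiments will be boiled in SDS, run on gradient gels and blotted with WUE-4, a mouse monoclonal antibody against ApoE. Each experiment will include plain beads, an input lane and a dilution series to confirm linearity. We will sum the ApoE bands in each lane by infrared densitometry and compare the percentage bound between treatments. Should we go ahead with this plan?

The readout depends on WUE-4 reporting ApoE equally well in both treatments. A compound occupying the heparin-binding region could conceivably obstruct an antibody too, but these samples are boiled in SDS and electrophoresed before detection. That unfolds the protein and separates it from a reversibly bound small molecule. Masking would need a stable covalent modification at the epitope, and nothing here suggests that chemistry.

ApoE3 also has one cysteine and can form disulfide-linked dimers, while bacterial preparations may contain some fragments. Measuring only the monomer could confuse a change in form with a change in binding. Summing the bands avoids most of that, and both arms receive the same starting material. Residual bacterial proteins should be essentially invisible to the antibody, and the dilution series will show whether strong bands are being undercounted.

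Next I wonder whether there is enough compound. Two micrograms of a 34 kDa protein is about 60 picomoles, which would be 0.6 µM in 100 µL or 0.12 µM in 500 µL. At 10 µM, the compound is in roughly 17-fold to 80-fold excess across those volumes, so the protein cannot appreciably deplete it. A weak interaction could still go undetected, but that is the ordinary limit of testing one concentration.

Finally, lipid-free ApoE self-associates and sticks to surfaces, so some could accompany the beads without binding heparin. If that accounted for a tenth of the bound signal, a true halving of heparin binding would appear as a 45 percent fall, which leaves the conclusion intact. A single hour-long incubation offers little opportunity for that error to compound. Heavier sticking would show on the plain beads, and substantial loss to the tubes would appear when bound plus unbound is compared with input.

I am fairly confident that this design will give an interpretable comparison of heparin binding with and without the compound, because the plausible errors are either small or visible in the controls already included. Go ahead as planned.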